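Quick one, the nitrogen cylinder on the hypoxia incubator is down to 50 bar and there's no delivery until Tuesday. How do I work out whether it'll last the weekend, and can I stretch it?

Note the pressure now and again after three or four hours with the door shut. Hours remaining are the current pressure minus a 10 bar reserve, divided by the drop per hour. From Friday afternoon to Tuesday is about 96 hours, so you can afford roughly 0.4 bar an hour. An overnight reading or your cylinder log will be more accurate on a coarse gauge.

A 50 litre cylinder gives you about 2,000 usable litres. As a quick check, if a full 200 bar cylinder normally lasts under about three weeks, expect to run short.

To stretch it, keep the door closed, since every opening triggers a purge, and check the door seal and test the fittings with soapy water. Raising the oxygen setpoint also saves gas but changes the experiment. If nothing inside needs hypoxia, turn off oxygen control and close the cylinder.

If it looks marginal, borrow a cylinder and swap before you leave, or move critical plates to a sealed modular chamber flushed with your low-oxygen, 5% CO2 mix.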